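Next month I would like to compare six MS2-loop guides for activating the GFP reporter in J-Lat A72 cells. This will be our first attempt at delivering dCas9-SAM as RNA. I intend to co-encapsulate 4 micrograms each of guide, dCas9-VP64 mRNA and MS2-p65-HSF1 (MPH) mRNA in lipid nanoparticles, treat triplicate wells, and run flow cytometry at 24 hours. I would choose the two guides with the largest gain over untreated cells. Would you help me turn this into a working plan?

Add a seventh preparation containing a scrambled MS2-loop guide, and make it the benchmark for all six candidates. Excess MPH can activate the LTR reporter in J-Lat cells without a targeting guide. How much signal that contributes is not established, so a gain over untreated cells could exaggerate a weak guide or pass one that does nothing.

1. Change your starting recipe to 0.8 : 0.00625 : 1 by mass for dCas9-VP64, MPH and guide. With 4 micrograms of guide, that means 3.2 micrograms of dCas9-VP64 mRNA and 25 ng of MPH mRNA. Your draft calls for 160 times that much MPH.

2. Make all seven preparations with the same lipids and procedure. Give the same total RNA dose to the same number of cells in triplicate, and leave three wells untreated.

3. At 24 hours, measure the GFP-positive percentage of live single cells, using one gate throughout.

4. Compare the scrambled wells with the untreated wells. If they are alike, go straight to step 8.

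5. If the scrambled wells are higher, begin by reducing MPH. Simply adding fewer particles would leave the ratio where it was. Instead, package each RNA separately, hold dCas9-VP64 and guide constant, and make a dilution series of the MPH particles. Test your most promising guide and the scrambled guide at every level, so that you can see any loss of potency as well.

6. Pick a ratio that retains targeted activation with little background. Co-encapsulate the three RNAs at that ratio and titrate the total dose. If the background will not go away, look into the amount of RNA, the particles themselves and the scrambled sequence.

7. Repeat the full panel under the revised conditions.

8. Subtract the mean scrambled percentage from each candidate's mean. Among the guides whose margins clearly exceed the scatter between replicates, choose the top two.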